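Stripe assays are meant to reveal which neurons respond to a guidance protein. Cells are grown on alternating coated and uncoated lanes, and their positions are counted. Yet a coating that drives one population away can leave another evenly spread, although that population collects on lanes carrying fivefold more.

Biochemists can be misled in a similar way. Artificial vesicles that the yeast complex HOPS readily links together may get little response from its relative CORVET, which needs far more of a signalling lipid, among other requirements. Each time, the easier responder has set the dose for both.

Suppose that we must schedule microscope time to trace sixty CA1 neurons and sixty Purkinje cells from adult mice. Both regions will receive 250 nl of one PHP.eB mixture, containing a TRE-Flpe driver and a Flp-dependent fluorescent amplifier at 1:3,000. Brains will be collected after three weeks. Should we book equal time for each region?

The timetable depends on one dose clearing two different thresholds. The driver is the counterpart of the coating or lipid, and Purkinje cells are the demanding partner, probably because their trickle of Flpe less readily sets off amplification. The cerebellar sessions would be spent searching nearly dark sections, and extra hours would recover little.

Schedule a pilot before booking. Keep the hippocampal mixture, but prepare another near 1:30, since Purkinje cells need 30–300 times more driver than CA1. Test 1:10 and 1:100 alongside it, holding the amplifier at 60% of the volume, because switching on declines nonlinearly with genomes per cell. Even at 1:30, a section may offer only one or two cells, so base the booking on the pilot's count of traceable arbors.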